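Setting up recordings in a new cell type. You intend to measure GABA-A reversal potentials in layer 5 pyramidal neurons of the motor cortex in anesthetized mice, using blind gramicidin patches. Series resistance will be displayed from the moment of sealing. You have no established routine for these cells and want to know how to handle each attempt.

Watch for time lost on stalled seals, as waiting 30–60 minutes may gain nothing. Fresh, warm gramicidin at 80 μg/mL takes successful layer 2/3 patches in living mouse visual cortex to roughly 50 MΩ within 10 minutes. Whether slower ones could mature is unsettled, and layer 5 may differ.

Try that mix, recording once resistance steadies below 100 MΩ. Follow about ten slow seals for up to an hour in spare approved time. Wait longer if that yields more usable cells hourly. Otherwise, replace pipettes still above 100 MΩ at 10 minutes.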